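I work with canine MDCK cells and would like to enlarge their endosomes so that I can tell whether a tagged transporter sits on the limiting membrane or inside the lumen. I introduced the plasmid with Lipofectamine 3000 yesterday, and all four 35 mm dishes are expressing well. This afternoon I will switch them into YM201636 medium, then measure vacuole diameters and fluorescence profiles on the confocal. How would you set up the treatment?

Put three or more washes ahead of that switch. YM201636 has been seen to come out of solution with transfection reagents, and a direct exchange leaves a film of the old medium behind. You could end up with too little dissolved inhibitor to make endosomes large enough to resolve.

Warm at least 8 mL of complete medium per dish, and make your drug dilution in a clean portion. Remove the old medium, add 2 mL without drug, rock gently, and aspirate. Do this at least three times, never allowing the monolayer to dry. Then add the inhibitor and start the clock. Handle all controls in the same way, and work out the MDCK dose and duration on washed cultures.

Look for new particles just after addition and again at the confocal, using a transfected DMSO dish as your reference. Since even a reduced dose can cause some swelling, also give mock-transfected and untransfected cells the same drug medium. Particles or a weaker mock response call for more washing before more drug. The evidence is only observational, and the size of the loss is unknown.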